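A hasty reader might judge tumour T cells highly functional because cytokine producers are so numerous relative to the antigen-specific total. Yet that total comes from receptor-binding probes, which can miss impaired cells, probably because their receptors are too sparse or bind too weakly. The shrunken denominator flatters the response.

A similar error arises with myelin, the insulation of nerve fibres. Degenerating sheaths retain thin connecting membrane that confocal imaging can miss, probably because it lies below the detection limit, so the loss is likely exaggerated. In each case, a change in visibility passes for a change in amount.

**Worked case**

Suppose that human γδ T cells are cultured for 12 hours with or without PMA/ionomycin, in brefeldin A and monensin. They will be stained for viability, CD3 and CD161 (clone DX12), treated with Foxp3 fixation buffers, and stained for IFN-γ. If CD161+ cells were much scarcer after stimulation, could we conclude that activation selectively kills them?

Survival is being inferred from a label that the treatment itself may alter. Whenever affected cells display less of such a label, they leave the count whether or not they leave the culture.

Surface CD161 stands where the receptor and the faint membrane stood, and stimulation replaces the tumour or the degeneration. Any fading would exaggerate death, so the conclusion does not follow.

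Greater sensitivity helps with myelin, but cannot reveal a protein that the antibody never reaches. In human CD8+ T cells, PMA/ionomycin apparently sends CD161 inside, and DX12 recovers at least part of the signal after permeabilization. For γδ cells this remains a suspicion to test.

Split both cultures. Stain one portion as planned. Fix, permeabilize and Fc-block the other, then add DX12 with anti-IFN-γ for 30 minutes at 4°C. If CD161 is merely hidden, this should raise the stimulated frequency while leaving the resting one similar, and should become the standard order. If the frequency stays low, examine death directly and shorten the stimulation.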